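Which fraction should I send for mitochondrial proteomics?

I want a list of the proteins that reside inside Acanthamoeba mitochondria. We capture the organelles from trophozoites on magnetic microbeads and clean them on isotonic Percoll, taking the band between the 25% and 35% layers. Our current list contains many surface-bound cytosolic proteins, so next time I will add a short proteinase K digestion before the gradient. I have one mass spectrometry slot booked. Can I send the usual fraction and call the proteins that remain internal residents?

Best answer: That list could describe mostly contaminating membranes, while the bulk of your mitochondria go into the waste. Expect digested mitochondria to band one step denser, at 35%/50%, even though they are intact. Light fragments of other organelles probably cling to them as floats, and the protease cuts these loose. Possible bead loss is no reason to look higher, since untreated mitochondria reach 25%/35% with or without beads.

Prepare the sample this way.

1. Mix stock Percoll 1:1 with double-strength buffer to give 50% Percoll in 0.28 M sucrose. Make the lighter solutions by diluting with isotonic buffer. In each of two tubes, layer 2 mL of 50%, 2 mL of 35% and 4 mL of 25%. You need the bottom layer to catch the treated band.
2. Wash protease inhibitors out of the mitochondria, and set aside an undigested portion.
3. Digest the rest for 10 minutes at room temperature, at a dose titrated to cleave surface proteins but spare intermembrane-space proteins.
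4. Chill, add PMSF to 0.5 mM, and add two volumes of cold buffer with inhibitors. Pellet at 12,000 g for 6 minutes and resuspend gently.
5. Run both portions at about 42,000 g for 60 minutes at 4 °C in a swinging-bucket rotor.
6. Draw about 2 mL of each main band through the tube wall with a needle, expecting the digest at 35%/50% and the control at 25%/35%. Save the other interfaces separately.
7. Add 12 mL of isotonic buffer to each fraction and pellet at 15,000 g for 10 minutes.

Before using your slot, blot both interfaces for mitochondrial and contaminant markers, and confirm integrity by protease protection or electron microscopy. The shift is known from only one strain and the float explanation is untested, so submit whichever fraction those checks support.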